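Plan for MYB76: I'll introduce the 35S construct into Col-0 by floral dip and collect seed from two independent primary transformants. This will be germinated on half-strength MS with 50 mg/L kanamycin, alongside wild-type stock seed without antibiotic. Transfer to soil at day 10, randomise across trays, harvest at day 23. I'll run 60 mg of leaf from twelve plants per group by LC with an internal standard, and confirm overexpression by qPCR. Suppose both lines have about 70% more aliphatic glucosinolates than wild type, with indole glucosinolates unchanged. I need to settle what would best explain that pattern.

I'll start with the seed, since the groups have different mothers and seeds are rich in aliphatic glucosinolates. One seed holds roughly a nanomole or two, whereas 60 mg of leaf holds something like 100 nanomoles. Even complete carryover into my sample could not supply a 70% increase. Subtler maternal effects on vigour are possible, but are unlikely to produce so large and selective a change in both lines at day 23.

Next I wonder about kanamycin, which only the transgenics receive. The survivors are resistant, though, and most of the harvested tissue grows during thirteen days in soil. Lingering stress would have to raise aliphatics substantially while sparing the stress-responsive indoles, which seems unlikely.

During extraction, myrosinase could destroy some product, but with identical handling and prompt inactivation I would not expect losses confined to wild-type aliphatics.

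With overexpression confirmed by qPCR, my best explanation is that MYB76 promotes the methionine-derived aliphatic pathway, leaving the tryptophan-derived indole branch largely alone. Two independent lines make an insertion-site accident unlikely. Any surviving mix of hemizygotes and homozygotes would mainly add scatter. I can conclude that extra MYB76 is sufficient to raise leaf aliphatic glucosinolates, though showing that it is normally required would take a knockout.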